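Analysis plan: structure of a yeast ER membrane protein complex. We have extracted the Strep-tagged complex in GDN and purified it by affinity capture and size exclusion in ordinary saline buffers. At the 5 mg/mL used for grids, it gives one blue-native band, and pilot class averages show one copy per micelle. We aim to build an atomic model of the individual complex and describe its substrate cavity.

Complexes extracted into detergent can pair through newly exposed surfaces, wasting particles and confusing conformational analysis. When that happens, a remedy to try is 200 mM arginine from solubilization through affinity elution, omitted at size exclusion and assessed by blue-native PAGE. Our sample already contains single copies at grid concentration, so it needs no additive. We will keep the present buffers, collect the full dataset, remove damaged particles by routine classification, and refine the individual complex. We will then build the model and describe the cavity wherever local resolution permits.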